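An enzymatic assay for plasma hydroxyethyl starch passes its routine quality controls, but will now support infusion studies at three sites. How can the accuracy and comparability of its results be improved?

The most useful step is to give all three sites one common calibrator and shared pools of plasma from infused subjects. Routine controls spiked with fresh starch can pass while study samples read wrongly. Circulating starch becomes enriched in highly substituted material, which yields less unmodified glucose on hydrolysis, so an enzymatic assay can underestimate it, by perhaps a fifth for tetrastarch. Cleavage and clearance begin during infusion, so most of this bias may already be present at the peak. Never use the end-of-infusion sample as a stand-in for unchanged starch or to rescale one assay to another.

Prepare calibrators centrally in plasma from the product being infused, ideally the same lot, and make controls from an independent stock. Collect pools at the end of infusion and at middle and late times, and freeze single-use aliquots at minus 80 °C. Have one laboratory assign their values by a method that accounts for substituted glucose, such as GC-MS or LC-MS after hydrolysis. Cheaper cross-checks are o-toluidine on the hydrolysate or anthrone on the isolated polymer, though anthrone's response isn't wholly independent of substitution.

Next, standardise the preparation, which is where sites are most likely to diverge. Fix the acid strength, heating time, temperature, tube type and final volume, confirm that glucose release has plateaued, and check pH after neutralisation. Take calibrators through the whole procedure. Remove or measure free glucose in every sample, since it changes during a study, and run each subject's predose blank. Use one anticoagulant and separate and freeze promptly, because amylase keeps working in the tube.

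Before enrolment, send each site the same 20 to 30 blinded samples spanning the concentrations and sampling times, and assay them in duplicate on three days. Examine difference plots against both concentration and time. Reasonable targets are a CV below 10% and site means within 10% of each other. A constant percentage difference between sites suggests calibration or preparation, whereas a shared low bias against the comparison method in postdose samples only suggests substitution, even if it is steady over time. Its size and timing may vary with species, product and infusion rate, so if you find it, report total-glucose results throughout instead of applying a fixed correction.

During the studies, run each subject's series in one batch, chart the shared pools, and reassay 5 to 10% of samples centrally. If the sites can't agree, ship everything frozen to one laboratory.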